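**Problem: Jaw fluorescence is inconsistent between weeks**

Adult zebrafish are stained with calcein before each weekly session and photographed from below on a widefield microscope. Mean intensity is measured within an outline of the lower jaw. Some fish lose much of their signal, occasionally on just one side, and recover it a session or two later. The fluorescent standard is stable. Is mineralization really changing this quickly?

Recovery within two weeks matches the renewal of breeding tubercles on the jaw skin. Their dead, keratinized caps take up calcein, can be shed within a day, and stain again after 7–14 days. Background subtraction cannot remove this changing contribution.

**Remedy:** Locate tubercles in reflected light and fluorescence at every session. Exclude every position they ever occupy, plus the surrounding glow, from all bone and background regions, then remeasure. Alternatively, collect confocal stacks and mask the epidermis before projecting. If bone values still follow tubercle brightness, suspect remaining contamination.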